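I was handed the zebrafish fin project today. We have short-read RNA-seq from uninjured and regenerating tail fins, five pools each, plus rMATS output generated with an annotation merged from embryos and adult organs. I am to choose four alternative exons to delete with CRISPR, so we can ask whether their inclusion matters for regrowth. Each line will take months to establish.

The obvious move is to take the top four by P value. But that annotation contains isoforms fins never make, and rMATS builds events from them regardless. My list is probably longer as a result, with extra real events mixed among nonexistent structures. A tiny P only tells me that counts moved. I could spend months deleting an exon that fins never splice in as drawn.

So I need evidence for inclusion and for skipping, separately. I have no long reads, so I will pool injured and uninjured samples, to preserve true switches, and require split reads into the exon, out of it and across the skip. The summed inclusion count could hide a zero.

I will also rerun the same BAMs with isoforms supported in either state, pruning lightly, and match events by coordinates, allowing swapped labels. Calls unique to the merged annotation stay if both paths hold up. I will record each run's unsupported fraction at several read minimums.

These checks are not a validated filter, so RT-PCR comes before any injections.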